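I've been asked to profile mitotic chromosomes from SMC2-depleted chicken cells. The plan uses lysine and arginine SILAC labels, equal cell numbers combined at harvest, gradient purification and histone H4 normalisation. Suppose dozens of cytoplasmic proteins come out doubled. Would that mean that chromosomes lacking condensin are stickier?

I'd be judging everything from one retained fraction, and what reaches a fraction depends on physical behaviour. When rhesus placenta is digested, keeping only the early rounds misses most of the wanted epithelial cells, which emerge later.

Here I'd miss about half the mutant chromosomes relative to controls, probably through breakage. Restoring H4 would double every ratio, so contaminants that hadn't fallen could look enriched. I couldn't claim stickiness.

Since arithmetic alone may not undo early mixing, I'll isolate the two populations apart, with extra mutant cells. I'll quantify DNA by PicoGreen before adding SDS, combine equal masses, and check that histones are balanced. Only then will I use H4 to remove the remaining mixing error.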